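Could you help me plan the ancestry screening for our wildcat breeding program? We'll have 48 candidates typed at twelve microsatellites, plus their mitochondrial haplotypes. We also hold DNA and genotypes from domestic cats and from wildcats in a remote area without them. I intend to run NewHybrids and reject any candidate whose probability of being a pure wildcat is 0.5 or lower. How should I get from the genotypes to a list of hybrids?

Find out how often your rule would reject a pure wildcat before you reject anyone. In closely related animals, a small microsatellite panel can assign pure individuals to hybrid classes, and here each such error would cost you a founder.

1. Use the remote wildcats and the domestic cats to simulate both pure types, F1s, F2s and backcrosses in each direction. The R package hybriddetective will generate them.

2. Analyze these genotypes with your intended settings and the 0.5 cutoff. Work out the share of pure cats called hybrid and the share of each hybrid class caught. This step matters most, since it tells you what a call is worth.

3. Run the candidates in several combinations, such as all together, split by origin, and with different subsets of references. Note whose status changes with the company they are analyzed in.

4. Run Structure at K = 2 with both reference groups, flagging cats assigned at 0.9 or less to the species of their mitochondria. Treat this as a second opinion. Insisting that both programs agree can let real hybrids into your pens, and both can flag the same pure cat. Domestic mitochondria alone do not demonstrate a recent cross.

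5. Trust the screen if it seldom rejects simulated pure cats, catches the simulated crosses, and flags candidates far more often than the false rate in every combination. If it misses many crosses, a passing result does not clear a cat for breeding.

6. If those conditions are not met, try a stricter cutoff on the simulations, and genotype the doubtful candidates and both reference groups at thousands of SNPs. That will distinguish pure cats from recent hybrids.

Should the simulations be impractical, list flagged cats as putative hybrids, keep them unpaired, and decide their place in the program when the SNP results arrive.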